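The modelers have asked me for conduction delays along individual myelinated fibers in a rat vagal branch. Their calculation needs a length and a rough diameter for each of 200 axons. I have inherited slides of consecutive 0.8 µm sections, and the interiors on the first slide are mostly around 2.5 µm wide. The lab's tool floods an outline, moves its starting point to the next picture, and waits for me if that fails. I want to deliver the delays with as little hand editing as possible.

Interiors this narrow leave a transferred seed almost no room for wandering, shape change or misalignment. Widening the spacing therefore adds failures faster than it removes steps. Using every third section could mean nearly half again as many edits, although that estimate is thinly supported and I can check it by comparing total stops over a short stretch. A reassuring tilt calculation would prove little, because it assumes straight, regular tubes.

I will trace every 0.8 µm section, then extract the lengths and diameters for the delays.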